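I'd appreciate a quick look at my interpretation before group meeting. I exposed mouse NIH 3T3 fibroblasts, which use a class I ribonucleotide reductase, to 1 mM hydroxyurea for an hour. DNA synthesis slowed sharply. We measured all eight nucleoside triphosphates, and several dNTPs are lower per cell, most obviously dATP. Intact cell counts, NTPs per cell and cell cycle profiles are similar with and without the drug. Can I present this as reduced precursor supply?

Yes, that is the appropriate reading. Accumulation of unused dNTPs becomes the expectation when a treatment holds up replication but leaves the reductase working. Your fibroblasts depend on the class I enzyme, which is hydroxyurea's established target, so depletion is what you should predict. Dead cells or rising NTPs can sometimes make pools look falsely low, but your measurements indicate neither.

Carry on with the usual analysis. Express each dNTP as picomoles per million intact cells, divide the treated value by its matched control, and plot the independent cultures with their mean and spread. Put the DNA synthesis measurement next to that plot, and include the absolute amounts so that people can see how much remains.

Show all four dNTPs, because reports differ on individual pools and you should check which changes repeat in your hands. Purine dNTPs commonly fall most in mammalian cells, and dTTP need not fall. Your slide can say that hydroxyurea lowered precursor pools and slowed replication, consistent with inhibition of ribonucleotide reductase.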